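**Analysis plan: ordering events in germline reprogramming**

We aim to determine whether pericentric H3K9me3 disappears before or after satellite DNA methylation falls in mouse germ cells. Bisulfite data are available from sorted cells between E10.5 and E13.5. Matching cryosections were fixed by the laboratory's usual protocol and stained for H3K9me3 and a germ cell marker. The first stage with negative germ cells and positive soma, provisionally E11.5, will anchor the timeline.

Images like these arise from both the mark's abundance and the fixation used. At E11.5, routine fixation can leave germ cells falsely blank while soma stains normally, so our anchor may be an artefact. We will therefore post-fix new sections for 30 minutes at 37 °C in 4% paraformaldehyde before staining, because more fixation preserves the signal and antigen retrieval cannot be relied on. We will check each difference in nuclear spreads from fresh gonads. A loss will enter the timeline only if both preparations agree. Otherwise, we will analyse the mark as retained, with any measured reduction.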